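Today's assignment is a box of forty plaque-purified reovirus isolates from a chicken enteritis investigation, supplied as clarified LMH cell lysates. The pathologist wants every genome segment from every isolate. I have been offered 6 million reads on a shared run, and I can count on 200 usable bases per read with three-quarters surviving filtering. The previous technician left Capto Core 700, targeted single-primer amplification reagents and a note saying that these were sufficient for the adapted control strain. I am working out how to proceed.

That note tells me little about clinical isolates. An adapted strain can yield mostly virus under conditions where field material yields only about 1–5%. Host nucleic acids above the resin's cutoff of roughly 700 kDa probably stay in the sample, and targeted amplification still copies plenty of them. Stripping out chicken rRNA before cDNA synthesis is the step that should change my outcome most, since it generally makes viral reads the majority.

I can check whether it matters for my allowance. The raw reads needed per isolate equal 200 × 23,500 divided by the product of read length, pass rate and viral share. That targets 200× on average and roughly 30× for every segment. My denominator is 200 × 0.75 × the share. Without depletion, a share of 0.02 demands about 1.6 million reads, so only three isolates would fit. With depletion, 0.5 is a fair assumption for plaque-purified stocks and demands about 63,000. Forty then take 2.5 million, with a good margin for imbalance. Had they been uncharacterized, I would have assumed 0.1.

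At the bench, I start by treating the lysates twice with resin, keeping what does not bind and extracting its RNA. Next I anneal DNA probes complementary to chicken 18S, 28S and mitochondrial RNAs. RNase H destroys the hybridized RNA, DNase I disposes of the probes, and beads recover what remains. Reverse transcription, single-primer amplification and library construction come last. I see no need to buy Benzonase, which offers little on top.

Because the expected shares come from few isolates, I will sequence a handful first and recalculate from their host and viral mapping counts.

For the final report, I will subtract chicken reads and assemble de novo. Each isolate must show ten adequately covered segments, about 23.5 kb in all, however impressive its average depth. If extra, divergent contigs for a segment have solid coverage, I will suspect a lingering mixture and ask for further plaque purification or more reads.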